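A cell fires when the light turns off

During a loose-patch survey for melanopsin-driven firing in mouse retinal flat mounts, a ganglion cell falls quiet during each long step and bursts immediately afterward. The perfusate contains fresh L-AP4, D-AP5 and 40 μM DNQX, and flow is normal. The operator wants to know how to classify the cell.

Logging this as delayed melanopsin firing could mislabel ordinary OFF input. That pathway can persist in 40 μM DNQX, probably through GluK1 kainate receptors, hyperpolarizing cells during light and exciting them at offset. Add 1 μM ACET to block those receptors, then repeat with 15-second steps. Leakage should mostly disappear, whereas slow melanopsin excitation remains. Support for this is limited and varies by lab, so check with whole-cell voltage recordings before and after ACET. Spike recordings, especially from populations, can look blocked while hyperpolarization persists.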